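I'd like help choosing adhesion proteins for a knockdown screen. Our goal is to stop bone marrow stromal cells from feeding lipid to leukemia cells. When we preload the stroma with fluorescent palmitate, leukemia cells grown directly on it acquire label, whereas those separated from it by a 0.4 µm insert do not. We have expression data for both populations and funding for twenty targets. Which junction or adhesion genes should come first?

Hold off on choosing genes, because adhesion may be irrelevant. Your insert could have blocked large vesicles or lipid droplets, mimicking a requirement for contact.

First compare inserts with unfiltered conditioned medium at matched cell ratios. Collect dye-free medium after 24 hours on labeled, washed stroma. Centrifuge at 300 × g for five minutes, retaining floating lipid, and verify that it is cell-free. Add it fresh to leukemia cells and image after 6 and 24 hours. Uptake from medium alone should redirect you toward released, possibly large, carriers. Prioritize adhesion if only direct co-culture works.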